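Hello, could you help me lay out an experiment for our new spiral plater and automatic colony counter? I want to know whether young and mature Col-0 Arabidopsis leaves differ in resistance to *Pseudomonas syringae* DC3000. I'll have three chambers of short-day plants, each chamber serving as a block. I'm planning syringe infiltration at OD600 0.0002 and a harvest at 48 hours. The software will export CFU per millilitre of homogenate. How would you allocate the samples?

Give half your samples to a coronatine-deficient DC3000 mutant and half to its parent. In conventional Col-0 plate counts, the parent can finish level across leaf ages while the mutant reaches higher numbers in young leaves. Automated counting measures those same populations, so expect the same risk of overlooking resistance. Experience differs between labs, so verify it in your chambers.

1. Put both strains in every chamber. Assign plants randomly to a strain, and infiltrate young and mature leaves on each.
2. Plate day-zero samples, and fix any unequal delivery.
3. Multiply exported CFU/mL, corrected for dilution, by homogenate volume. Divide by sampled leaf area and take log₁₀.
4. Fit age, strain and their interaction, with chamber as a block and plant as a random effect.
5. Extract each strain's young-minus-mature contrast and its confidence interval.

Repeat if the estimates are too imprecise. If neither strain separates the ages, report no detectable difference. If both separate them similarly, the parent will do for these conditions. If the mutant separates them clearly more, keep both in your design.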